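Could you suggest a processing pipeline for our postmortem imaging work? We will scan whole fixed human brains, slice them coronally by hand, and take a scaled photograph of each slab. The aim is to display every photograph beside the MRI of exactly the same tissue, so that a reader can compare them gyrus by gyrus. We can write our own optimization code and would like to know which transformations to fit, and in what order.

The detail that matters is that you will slice by hand. Although each photograph is flat, the face it records generally matches a curved surface within the scan. Choosing the best MRI plane and warping within it leaves errors, because some of the photographed anatomy lies in front of that plane or behind it. Your pipeline must end with a fit that lets depth vary across the face.

1. Strip the background, mask damaged tissue, convert to grayscale and downsample to the MRI resolution.
2. Define the cost as the summed Euclidean distance between eight-neighbor modality independent neighborhood descriptors (MIND). It is more robust for these images than normalized mutual information. Use a bounded, gradient-free optimizer.
3. Position and orient the photograph manually. Search rigid poses from coarse to fine, covering 20 mm of depth and a 30° range about each axis.
4. Fit a 3D affine transformation.
5. Fit in-plane displacements at about 32 evenly distributed control points.
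6. Optimize both in-plane components and the through-plane component jointly. This is the step that follows the cut. Give it generous bounds, since depth displacement sometimes reaches 6.5 mm and could be larger.

After every fitting stage, draw the photograph's gray-white boundary over the resampled MRI and inspect left, right and midline. Look at the Jacobian for stretching that tissue could not plausibly undergo.

A single fit spanning both hemispheres typically looks almost perfect. Local errors can persist when the interhemispheric fissure has closed relative to the scan. Separate hemisphere fits can improve these, though the evidence is slight and judged by eye. If you see residual errors, register once with each hemisphere's 3D mask, merge the transformations with smooth weights, and reinspect, particularly at callosal or cingulate blocks crossing the midline. Should that fail, review initialization and displacement bounds.

Whenever both sides and the midline agree, use the bilateral fit for your display.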